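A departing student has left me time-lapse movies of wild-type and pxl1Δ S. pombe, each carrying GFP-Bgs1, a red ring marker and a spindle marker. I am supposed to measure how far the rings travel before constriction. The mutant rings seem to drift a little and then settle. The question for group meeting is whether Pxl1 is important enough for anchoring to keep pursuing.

Tracks like these arise because rings lacking Pxl1 slide until Bgs1 has made visible primary septum. GFP-Bgs1 reduces that sliding and eases septation defects, whereas control rings have almost no sliding to lose. These movies therefore probably underestimate Pxl1's contribution, and I will say that at the meeting, naming the background.

To get the real size, I need both genotypes with and without the Bgs1 tag, with other markers matched. After Calcofluor White staining, I will calculate 100 × (L/2 − d)/L from cell length L and septum-to-nearest-tip distance d. I will score offsets above 10% and tally single and multiple septa separately.

The mutant-control gap with untagged Bgs1 is my answer. The tagged gap minus that gap estimates bias, and a confidence interval across replicates lying below zero supports suppression. Rescue is documented for only one construct, so ours could differ.

Then I will film again with native Bgs1, about every three minutes from spindle appearance, after checking the remaining markers against an unmarked mutant. Short tracks alone are no reason to drop Pxl1.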